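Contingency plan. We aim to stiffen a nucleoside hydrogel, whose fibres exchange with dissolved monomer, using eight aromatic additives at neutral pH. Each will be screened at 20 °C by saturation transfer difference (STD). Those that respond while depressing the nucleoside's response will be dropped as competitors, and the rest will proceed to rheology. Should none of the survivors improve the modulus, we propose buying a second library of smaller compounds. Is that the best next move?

Review. The filter treats a network that continually rebuilds itself as though it offered a constant number of berths. In such systems an incoming molecule can increase the amount of solid, and a resident's signal may decline simply because it comes off less often.

Your discarded "competitors" could therefore include the best stiffeners. In an amino acid hydrogel, a bulky, exchanging additive can co-assemble and raise the modulus while depressing gelator STD, probably through slowed exchange. Softening and mechanically neutral additives depress it too. The evidence is confined to one gelator, so I can only suspect the same of yours, but a new library would face the same doubtful filter.

Return to the rejects first, and judge their STD only alongside dissolved nucleoside and evidence of incorporation. When proton intensities have plateaued, quantify the dissolved pool under full relaxation against a coaxial standard, with a control at the same nucleoside concentration. Collect carbon-13 cross-polarisation magic angle spinning spectra on hydrated gels, because drying would make dissolved additive look rigid. Prioritise compounds that combine their own STD, broad solid-state peaks and a smaller dissolved nucleoside pool. Incorporation does not guarantee stiffening, so send those to rheology before buying anything.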